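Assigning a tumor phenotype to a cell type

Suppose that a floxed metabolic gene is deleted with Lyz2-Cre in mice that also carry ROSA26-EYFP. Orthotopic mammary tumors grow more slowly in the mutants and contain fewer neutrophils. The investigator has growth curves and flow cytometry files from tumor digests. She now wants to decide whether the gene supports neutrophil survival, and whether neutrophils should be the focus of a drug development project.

The decision depends on which cells were targeted inside the tumor. It is tempting to assume the 60–80% neutrophil labeling familiar from healthy blood or spleen. In a mammary tumor, however, expect something nearer one in five, with about one in two monocytes, macrophages and CD11b+ dendritic cells labeled. This can happen even with homozygous Cre. The estimates derive from one model and reporter, and the wider evidence is mixed, so they must be checked locally.

Begin by measuring labeling in each genotype at the experimental endpoint. Identify populations by surface markers, then determine the reporter-positive fraction of each, using a Cre-negative tumor-bearing animal for background. Examine blood and lung from the same mice. Lung neutrophils tend to be better labeled, and nearly universal labeling of alveolar macrophages establishes that driver and reporter function.

Next, work out how much material the follow-up requires. Yield per mouse equals live target cells × labeled fraction × sort recovery. The cells needed per replicate, divided by this yield and rounded up, give the mice per replicate.

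Then sort positive and negative cells and test their genomic DNA for recombination. The cause of low labeling is unknown: dark cells may be too immature to have recombined, or may have recombined but fluoresce weakly. Assay the metabolic gene separately, because loci recombine at different rates.

To examine the gene's function, compare reporter-positive cells from mutants and controls with equal Cre and reporter copy numbers. To describe the whole neutrophil population, sort by surface markers alone, as the labeled minority may be unrepresentative.

Finally, reconsider the phenotype. If few neutrophils are targeted even in controls, a large fall in their number may be an indirect effect of better-targeted cells, such as macrophages. Test this by depletion or adoptive transfer before committing the project to neutrophils.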